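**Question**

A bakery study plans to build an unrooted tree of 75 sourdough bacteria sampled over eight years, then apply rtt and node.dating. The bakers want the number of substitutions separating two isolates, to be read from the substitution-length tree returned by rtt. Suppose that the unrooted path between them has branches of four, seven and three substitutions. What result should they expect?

**Model answer**

The pipeline selects an uncertain root and then holds it fixed. When an imposed structure is wrong, quantities fitted afterwards absorb its error. In dating, root-to-tip regression can misplace the root, forcing branch durations that disagree with their substitution counts. That may well happen here.

To affect the answer, however, the root must influence the quantity reported. The bakers' distance comes from branch lengths estimated before rooting, and uses no fitted duration. Placing a root leaves every tip-to-tip path the same length. If it falls on the branch of seven, it merely divides that branch into two pieces totalling seven.

They should expect fourteen substitutions wherever the root lands. They can run the pipeline as planned, add the lengths along the path, and report that sum.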